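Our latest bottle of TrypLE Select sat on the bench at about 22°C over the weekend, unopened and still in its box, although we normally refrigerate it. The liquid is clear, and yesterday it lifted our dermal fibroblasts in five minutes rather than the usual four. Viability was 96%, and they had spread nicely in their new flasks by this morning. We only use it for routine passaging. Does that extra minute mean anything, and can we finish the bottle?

Yes, finish the bottle. The extra minute means very little, and 96% viability with good spreading the next morning tells you that the enzyme is doing its job and the cells are happy.

TrypLE Select is formulated to be stable at room temperature, so a weekend at 22°C, sealed and shaded by its box, is well within what it tolerates. Refrigerating it is fine too, and the printed expiry date still applies.

A difference between four and five minutes is ordinary variation from one passage to the next. The likeliest reasons are these:

- The flask was a little more confluent or had been growing for longer. Fibroblasts lay down matrix as they go, so splitting at about 80% confluence keeps the timing steadier.
- The reagent or flask was cooler. Letting your working aliquot warm up and putting the flask straight into the 37°C incubator evens this out.
- More medium was left behind, diluting the enzyme. A rinse with calcium- and magnesium-free PBS, followed by thorough aspiration, takes care of that.

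Carry on with your usual volume, typically about 1 mL for a T25 or 2 to 3 mL for a T75. Look at the cells at four minutes, tap the flask once most have rounded up, and give them another minute or two if they need it. TrypLE is gentle enough that this will do no harm. Then dilute with medium and reseed as normal.

There is no need to test the bottle. I would only look again if detachment began taking ten minutes or more in well-rinsed, subconfluent flasks. In that case, compare it with a fresh bottle on two sister flasks, and replace it if the new one is clearly faster. If both are slow, look at the age and density of the culture.

For convenience, you could keep a 50 mL working aliquot in a dark cupboard, which saves repeatedly warming the whole bottle.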